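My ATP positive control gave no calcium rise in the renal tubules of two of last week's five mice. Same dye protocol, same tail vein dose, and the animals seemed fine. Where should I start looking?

Start with the injection. ATP is broken down within seconds in blood, so a slow or partly extravascular dose can do nothing.

1. Check your notes for resistance or tail blanching. Next time, use a catheter, a quick bolus and a saline flush, adding fluorescent dextran in a spare colour to confirm arrival.
2. See whether the failures shared an ATP aliquot or day. Use freshly thawed, neutralised stock kept on ice.
3. Compare baseline images, since poorly loaded or already saturated cells cannot show much rise.
4. Look for sluggish capillary flow, and correct any cooling, deep anaesthesia or kidney compression.

If the dextran arrives promptly but nothing happens, finish with topical ionomycin. A rise points to the ATP, while no rise suggests a dye or detection problem.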